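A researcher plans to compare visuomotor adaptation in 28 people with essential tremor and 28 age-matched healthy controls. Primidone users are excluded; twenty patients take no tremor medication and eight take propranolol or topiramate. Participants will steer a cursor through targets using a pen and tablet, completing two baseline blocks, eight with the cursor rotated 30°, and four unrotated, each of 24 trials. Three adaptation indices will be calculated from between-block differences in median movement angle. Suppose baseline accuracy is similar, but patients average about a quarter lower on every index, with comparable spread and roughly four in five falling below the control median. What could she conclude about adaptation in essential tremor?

She could conclude that visuomotor adaptation is moderately impaired, on average, in essential tremor. Four in five patients falling below the control median implies a shift of roughly 0.8 standard deviations, which is unlikely by chance with 28 per group. Similar baseline accuracy and the use of median angles make it unlikely that shaky movements merely obscured normal learning.

Could medication explain it? For eight treated patients to lower the whole group's mean by a quarter, they would need to have lost almost all adaptation, which would noticeably widen the spread. Instead, the spread is comparable and about 22 patients fall below the control median, indicating a broadly shared reduction.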